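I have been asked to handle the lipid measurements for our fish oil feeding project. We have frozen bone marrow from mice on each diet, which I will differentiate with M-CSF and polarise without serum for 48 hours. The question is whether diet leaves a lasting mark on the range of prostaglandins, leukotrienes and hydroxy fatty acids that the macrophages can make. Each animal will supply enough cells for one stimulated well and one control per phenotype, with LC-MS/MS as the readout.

Minor products matter here, so I need a strong trigger. My reflex is A23187 at 2.5 µM for 15 minutes, but these macrophages can respond weakly, leaving both diets below detection. Sterile-filtered Staphylococcus aureus-conditioned medium should give substantially more COX and 5-, 12- and 15-LOX products, so I will obtain one batch for the whole project.

Each well of a six-well plate gets 1.5 mL PBS with 1 mM calcium chloride, then 15 µL conditioned medium (1% v/v) for 3 hours at 37 °C. Controls get uninoculated broth. Supernatants go into 3 mL ice-cold methanol with deuterated standards and stay at −20 °C for over 2 hours before centrifugation, acidification and C18 extraction.

I must match the diet groups by sex, since female cells may make several times more mediators. The evidence for this stimulus is thin and labs disagree, so I will first try spare cells, dividing protein-normalised stimulated amounts by control amounts for each product class. I will also check viability and a cell-free blank. Weak induction or cell loss means adjusting dose and time.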